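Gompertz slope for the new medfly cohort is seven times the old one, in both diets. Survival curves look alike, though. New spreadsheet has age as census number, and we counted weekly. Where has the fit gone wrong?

The fit is almost certainly fine, but its time unit is now weeks. A Gompertz slope per week is exactly seven times the slope per day, which explains why both diets changed by the same factor while the survival curves look alike.

1. Convert census number to age in days since adult emergence. If census 1 was on day 7, multiply by seven. Otherwise, use the age at the first census plus seven days for each later one. Getting that offset wrong changes the fitted starting mortality but leaves the slope alone.
2. Refit, and the slope should fall to a seventh of its current value. To check it right now, divide both the slope and the baseline hazard by seven, or subtract 1.946 from the intercept if it is reported as a natural log. Mortality doubling time is 0.693 divided by the slope, in the same time unit.
3. Treat each death as falling between the last census alive and the first census dead. A week is coarse for medflies, and assigning deaths to the day you found them adds about 3.5 days to lifespan on average. In R, flexsurvreg will fit a Gompertz model to these intervals using Surv with type set to "interval2". Interval midpoints are a reasonable approximation if your script cannot do this.

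If a gap remains after conversion, group the old cohort's deaths into the same weekly intervals and fit both over the same age range. Medfly mortality levels off at older ages, so a longer tail can lower the fitted slope.

Hazard ratios between diets within the new cohort are unaffected by the change of units. For future cohorts, record emergence and census dates and have the script calculate age in days.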